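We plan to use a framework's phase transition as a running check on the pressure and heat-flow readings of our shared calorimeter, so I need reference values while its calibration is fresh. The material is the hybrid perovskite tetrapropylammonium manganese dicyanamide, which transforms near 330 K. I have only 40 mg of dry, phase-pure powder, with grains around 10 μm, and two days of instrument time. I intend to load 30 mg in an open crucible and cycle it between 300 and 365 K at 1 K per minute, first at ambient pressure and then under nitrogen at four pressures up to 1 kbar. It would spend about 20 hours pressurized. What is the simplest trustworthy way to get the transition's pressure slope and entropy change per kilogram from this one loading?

The usual method takes the slope from transition onset against pressure and the entropy from the integrated ambient peak. It assumes that the gas only squeezes the sample. That is safe for a dense calibrant such as indium, but here fine framework powder sits in dense nitrogen for hours. Any uptake could shift both the transition temperature and its heat, making the reference depend on exposure history.

The structure argues against this, because bulky tetrapropylammonium ions fill the cages and leave no open channels. Slight dissolution in the disordered phase remains a risk, though one that is cheap to test. A rigid sealed crucible would be no remedy, since it would exclude the pressure too.

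The signal should be ample with 30 mg at a first-order transition, and 365 K is well below decomposition. Thermal lag is small at 1 K per minute. The window accommodates a slope approaching (365 − 330)/1 = 35 K per kbar, less some room for baseline, and the first pressure step will show whether that suffices. Each cycle takes 2 × 65 = 130 minutes, so 20 hours allows 1200/130, or about nine cycles.

The planned loading should therefore stand. Run three ambient cycles, discard the first, and integrate baseline-subtracted heat flow divided by temperature over time, then divide by the sample mass in kilograms. Run the four pressures in ascending order and fit heating onsets against measured pressure.

As the one precaution, finish by repeating the lowest elevated pressure and then ambient pressure, accepting the values only if onsets and areas match their earlier ones within cycle-to-cycle scatter. A nearly linear positive slope and good agreement are likely, though not certain. Since rapid, reversible uptake would escape this check, the slope should be recorded as applying under nitrogen.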